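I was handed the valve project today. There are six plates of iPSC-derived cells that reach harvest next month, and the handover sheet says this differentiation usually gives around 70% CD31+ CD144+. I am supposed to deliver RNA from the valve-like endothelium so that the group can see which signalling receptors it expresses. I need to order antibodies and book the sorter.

What does that 70% tell me? It only says that the cells are endothelial. Some will be vascular, whatever the protocol is called. If a tenth were vascular and expressed a receptor at twenty times the endocardial level, I would read 0.9 + 2 = 2.9 times the true value.

So I need a marker for each side. CLDN5 identifies the vascular cells. My instinct for endocardium is NPR3, but valve endothelium lacks it, and I would be sending my target to waste. LEPR covers valve as well as chamber.

My gates will be live singlets, then CD144+, then LEPR+ CLDN5−, drawn against fluorescence-minus-one tubes. I will save the CLDN5+ cells for comparison.

I must order antibodies to extracellular epitopes. One against the CLDN5 tail would leave every live cell negative, so I also need unfixed vascular cells as a positive control.

This sort is barely tested across lines, so one plate goes to a rehearsal. I will look for higher TMEM108 and lower PREX2 in my fraction by qPCR. Even then, chamber cells may remain, and the tubes will say "endocardial-enriched".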